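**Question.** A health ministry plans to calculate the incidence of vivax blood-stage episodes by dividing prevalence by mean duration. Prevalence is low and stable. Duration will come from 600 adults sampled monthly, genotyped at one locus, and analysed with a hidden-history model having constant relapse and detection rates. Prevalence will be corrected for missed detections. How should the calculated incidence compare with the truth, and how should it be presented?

**Model answer.** The calculation depends on locating the ends of episodes that nobody watches continuously, using an identifier that successive episodes can share. In any such record, a few long events resemble many short ones. An estimator that prefers either account will distort length and frequency in opposite directions.

The identifier here is the allele, which a relapse may share with the preceding infection. It is a particular property of this model family that it tends to divide long infections into brief ones joined by relapses. The denominator will therefore probably be too small, and incidence too high. If a true 80 days were estimated as 40, incidence would double, although the actual factor is unknown.

The ministry should treat the fitted duration as a probable lower bound, and expect time to relapse to be understated too. It should simulate monthly sampling with true means up to several times the estimate, refit without changing the priors, and retain every mean that yields a similar result. Incidence should be recalculated across that range. Unless long durations prove recoverable, the original incidence should be presented as a probable upper bound, because infections may last far longer than fitted.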